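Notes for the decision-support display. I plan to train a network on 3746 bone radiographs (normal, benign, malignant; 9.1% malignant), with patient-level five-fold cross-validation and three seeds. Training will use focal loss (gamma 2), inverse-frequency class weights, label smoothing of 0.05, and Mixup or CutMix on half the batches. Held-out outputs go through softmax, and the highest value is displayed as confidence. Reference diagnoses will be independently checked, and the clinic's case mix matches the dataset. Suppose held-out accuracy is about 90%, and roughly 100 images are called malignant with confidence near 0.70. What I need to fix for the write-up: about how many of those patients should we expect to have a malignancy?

Your softmax score responds to whatever minimises the training loss, and this loss doesn't reward true probabilities. Inverse-frequency weighting favours malignancy roughly fivefold if the other two classes are similar in size. Taken alone, that would make a displayed 0.70 correspond to a risk near 0.3. Matching the clinic's case mix doesn't undo it, because the weights change the effective prevalence.

Focal loss pushes the other way by holding confident scores down. Taken alone, gamma 2 could make 0.70 correspond to roughly 0.9. Smoothing and image mixing usually soften scores further, while overfitting sharpens them. These effects are large, and any cancellation would be luck. If the scores were badly calibrated, you could still see exactly this 90% accuracy and this cluster at 0.70, since accuracy only checks which class wins.

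So don't write that about 70 patients will have a malignancy. The number can't be derived from the confidence, but your held-out labels will give it directly. Count the confirmed malignancies in that group, once per patient, which gives roughly ±10 percentage points with 100 patients. For the display, fit a calibrator with class-specific offsets on separate validation patients, since temperature alone won't remove the weighting bias, and check the malignant-class reliability curve on untouched patients.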